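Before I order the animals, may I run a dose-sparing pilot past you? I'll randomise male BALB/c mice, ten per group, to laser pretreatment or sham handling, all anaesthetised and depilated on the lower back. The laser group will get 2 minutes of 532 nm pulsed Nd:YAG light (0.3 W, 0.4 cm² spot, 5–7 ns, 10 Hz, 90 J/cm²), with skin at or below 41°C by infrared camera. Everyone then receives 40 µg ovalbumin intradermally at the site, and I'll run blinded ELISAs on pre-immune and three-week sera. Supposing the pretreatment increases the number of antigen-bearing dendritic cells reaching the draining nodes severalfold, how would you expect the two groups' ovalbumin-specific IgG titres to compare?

Green laser treatments usually rely on absorption by melanin and haemoglobin, and BALB/c skin lacks melanin. It still has dermal blood, though, and albinism reduces the chance of epidermal burns. Since you are supposing that dendritic cell delivery rises severalfold, weak absorption would not undermine the prediction, although the settings may not transfer to pigmented skin.

Warming could also contribute, since your sham is unheated. Two minutes at no more than 41°C is a small thermal dose and unlikely to explain a severalfold effect, although the camera misses brief local heating at absorbers. Even if heat contributed, that would change the explanation without removing the difference between groups.

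A saturated antibody response could hide the benefit, but a single 40 µg dose of unadjuvanted ovalbumin is weakly immunogenic, leaving ample room for better T-cell help to raise titres.

I would expect higher ovalbumin-specific IgG in the laser group at three weeks, roughly two- to fivefold in geometric mean titre, with some overlap between animals and pre-immune sera near background. The pilot is reasonable as planned. Quantifying dose sparing would then need lower antigen doses in a follow-up.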